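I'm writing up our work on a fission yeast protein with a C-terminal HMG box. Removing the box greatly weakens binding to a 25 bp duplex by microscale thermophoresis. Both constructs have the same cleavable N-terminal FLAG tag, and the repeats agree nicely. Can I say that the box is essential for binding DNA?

Not yet. FLAG could hamper a second DNA-binding surface that your protein relies on only when the box is missing, so matching tags can still exaggerate the loss.

Remove FLAG from both proteins and repurify them, or shift it to their C-termini. Compare KD(without box)/KD(with box) before and after, using 20, 40 and 60 bp duplexes, because length can also reverse the verdict. Trust the untagged pair where results conflict. "Essential" needs binding to vanish under all these conditions. Until then, report weaker binding for this fusion and probe, and acknowledge possible tag interference.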